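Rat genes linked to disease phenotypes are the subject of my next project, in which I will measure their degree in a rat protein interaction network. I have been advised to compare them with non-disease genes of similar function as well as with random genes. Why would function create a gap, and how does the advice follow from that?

Imagine one function per gene. Let p and q be each function's share among disease and control genes, m its non-disease mean degree, and d the disease increment. Then

mean gap = Σ(p − q)m + Σpd.

Matching removes the first sum. In human networks this narrows most gaps and can reverse one, though many persist. Functions could differ in degree through biology or research attention. Rats are untested, so allow for confounding.

Real genes have several annotations, so swap non-disease genes to minimize squared term-count differences. Run 1,000 matched and 1,000 random sets, and base your disease claim on the matched ones.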